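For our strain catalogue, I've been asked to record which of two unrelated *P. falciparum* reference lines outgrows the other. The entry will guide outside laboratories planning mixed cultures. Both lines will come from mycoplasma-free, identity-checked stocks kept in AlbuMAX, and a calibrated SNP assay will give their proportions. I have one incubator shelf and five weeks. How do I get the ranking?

Contamination slowing one line is the first thing colleagues would raise, but these stocks are screened.

The harder issue is that a ranking made under my conditions will be used under other people's. Competitors can respond differently to the same change of surroundings, so the order needn't travel. If I use only our medium, I could give a serum-using laboratory exactly the wrong advice.

In this parasite, swapping AlbuMAX for human serum can reverse which strain wins, and can enlarge an invasion-ligand knockout's barely visible cost roughly ninefold. As the cause is unknown, I can't predict my pair's response and must test both supplements together.

I'll prepare 0.5% AlbuMAX II and 10% compatible non-immune serum from one base, acclimatize each line separately to each for two cycles, and mix rings equally in triplicate with the same donor's cells. After sampling eight successive cycles, I'll compare the slopes and enter a result under each medium.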